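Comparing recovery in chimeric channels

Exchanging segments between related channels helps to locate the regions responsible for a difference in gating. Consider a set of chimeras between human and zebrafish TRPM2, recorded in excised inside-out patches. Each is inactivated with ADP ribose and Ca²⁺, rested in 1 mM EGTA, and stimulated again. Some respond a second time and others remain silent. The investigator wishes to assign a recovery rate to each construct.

A state favored by Ca²⁺ must bind it more tightly, so traces too small to open a channel can keep it inactivated. The recovery rate is approximately k₀/(1 + [Ca²⁺]/K), where k₀ applies at zero Ca²⁺ and K is the apparent dissociation constant of the inactivated state. The roughly 1 nM left by EGTA permits zebrafish recovery but apparently traps the human channel. A silent chimera may therefore simply have a very small K.

Retest silent constructs at low picomolar Ca²⁺, using 10 mM CDTA in 140 mM Na-gluconate and 10 mM PIPES at pH 7.1. Exclude Mg²⁺, which occupies the chelator, and ADP ribose, which stabilizes the trapped state. Include 10 µM dioctanoyl-PIP₂ and 200 µM AMP throughout. Apply a few 1–2 s test pulses over several minutes, and fit normalized peaks against wash time alone to obtain a time constant and plateau.

Human channels recover only partly, the evidence is qualitative, and CDTA might also extract structural metals. Verify each construct with successive EGTA and CDTA washes of equal length in one patch.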